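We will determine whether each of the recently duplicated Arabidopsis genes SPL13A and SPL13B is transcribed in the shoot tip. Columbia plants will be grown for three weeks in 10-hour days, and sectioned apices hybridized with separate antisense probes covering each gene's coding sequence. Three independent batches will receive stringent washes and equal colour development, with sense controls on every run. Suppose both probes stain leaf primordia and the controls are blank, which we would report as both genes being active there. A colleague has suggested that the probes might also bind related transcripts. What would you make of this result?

In situ hybridization detects RNA by base pairing, so a probe reports any transcript similar enough to form a stable duplex. Stringent washes remove poorly matched hybrids, but a long probe tolerates scattered mismatches and generally cannot separate sequences that are more than roughly 90–95% identical.

Some of your colleague's concern is well covered. Blank sense controls argue against general sticking to tissue, and three batches establish reproducibility. More distant SPL genes share the conserved SBP domain but differ enough elsewhere that stringent washing should remove most of that signal.

The two target genes are another matter. SPL13A and SPL13B come from a very recent duplication and have essentially identical coding sequences. Your two probes are therefore effectively the same reagent, and each will bind either transcript. You would see matching staining of leaf primordia whether only SPL13A, only SPL13B or both were transcribed. Sense controls cannot reveal this, because they are complementary to neither transcript, and further replication or harsher washing will not resolve it.

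The result would support the statement that SPL13 RNA, from one or both copies, is present in leaf primordia under these conditions. It would not support reporting that both genes are active there.

To assign expression, first align the full transcripts, including their untranslated regions. If there are distinguishing bases, amplify and sequence across them in cDNA from dissected apices, using genomic DNA to confirm that both copies are detectable and a control without reverse transcriptase to exclude DNA contamination. If there are none, tag each endogenous locus separately, or hybridize plants carrying a verified deletion of one copy at a time. Reporters built from each locus would offer supporting evidence. Until one of these approaches distinguishes the copies, describe the staining as combined SPL13A/SPL13B expression.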